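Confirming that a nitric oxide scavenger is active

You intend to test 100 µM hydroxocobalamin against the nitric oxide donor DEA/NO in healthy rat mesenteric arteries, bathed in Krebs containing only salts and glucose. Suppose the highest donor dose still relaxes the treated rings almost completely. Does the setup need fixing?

Compare the entire DEA/NO curves, with and without hydroxocobalamin, in rings at similar tone. Fit the pEC50 of each and look for a rightward shift, which shows inhibition even when the top dose gives full relaxation.

Omitting EDTA is a problem in these arteries when cysteine is tested against the nitroxyl donor Angeli's salt, because cysteine then fails to inhibit. Your pairing is hydroxocobalamin and DEA/NO, and that scavenger does shift the curve rightward in EDTA-free Krebs. Keep your present buffer and carry on.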